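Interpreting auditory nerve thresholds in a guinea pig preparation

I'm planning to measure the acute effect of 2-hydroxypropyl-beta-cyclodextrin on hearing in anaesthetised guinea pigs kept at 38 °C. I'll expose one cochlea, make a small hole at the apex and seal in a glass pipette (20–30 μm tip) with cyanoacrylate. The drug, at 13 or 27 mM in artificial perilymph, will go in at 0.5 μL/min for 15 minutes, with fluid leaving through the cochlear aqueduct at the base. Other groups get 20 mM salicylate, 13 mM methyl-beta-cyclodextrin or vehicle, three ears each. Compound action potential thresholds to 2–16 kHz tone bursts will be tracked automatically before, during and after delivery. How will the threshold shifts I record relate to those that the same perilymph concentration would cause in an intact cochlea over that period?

Your delivery method is best established with small, soluble drugs such as salicylate. It relies on a sealed cochlea with an open aqueduct, a solution that flows like perilymph, and a drug that reaches each region without being used up, so it is worth checking that these hold for cyclodextrin.

Opening and pumping could raise thresholds mechanically. However, sealing the pipette restores the closed system, and your solutions, at roughly 2–4% by weight, are only slightly more viscous than perilymph. For an aqueduct roughly 0.1 mm wide and 2 mm long, your flow needs only around 5–10 Pa, less than ordinary respiratory pressure swings. The large drop across the pipette tip stays outside the cochlea. Surgical damage would show in your baseline, and any pumping effect in the vehicle ears.

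Cyclodextrin also diffuses about three times more slowly than salicylate, but flow carries it along the cochlea, and it crosses the remaining 100 μm or so in about a minute. Scala tympani holds roughly 5 μL, so your 7.5 μL should fill it in about ten minutes, reaching the 2 kHz region within a few minutes and the 16 kHz region several minutes later.

Unlike salicylate, cyclodextrin extracts cholesterol, so fresh solution could strip more than a standing pool would. That would matter with many changes of fluid, but you supply only about one and a half volumes, much of which simply displaces the original perilymph.

You should therefore record approximately the shifts that the same perilymph concentration would cause in an intact cochlea, with little contribution from the procedure. Compare them with the vehicle ears at matching times, and allow for the later arrival and somewhat lower early concentration towards the base. In particular, an earlier loss at low frequencies would reflect the direction of delivery and need not mean greater apical sensitivity.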